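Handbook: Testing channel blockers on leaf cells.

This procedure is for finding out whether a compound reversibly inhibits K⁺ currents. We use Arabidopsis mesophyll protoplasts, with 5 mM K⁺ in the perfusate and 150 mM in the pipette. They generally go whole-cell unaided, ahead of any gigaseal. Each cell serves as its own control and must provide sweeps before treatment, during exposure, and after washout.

1. Hold at a 0 mV command from before contact, even though K⁺ channels stay open. Conventional negative holding often brings mounting inward current that ends the recording.
2. Delay baseline sweeps until the current drops and plateaus, usually within ten minutes, because settling could mimic inhibition.
3. Check resistance and access with small steps, because poor seals look quiet near zero.
4. Keep 0 mV during washes and for 20–30 seconds between sweeps, so negative excursions stay brief.
5. Note cell survival, because only one laboratory's experience supports this practice.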